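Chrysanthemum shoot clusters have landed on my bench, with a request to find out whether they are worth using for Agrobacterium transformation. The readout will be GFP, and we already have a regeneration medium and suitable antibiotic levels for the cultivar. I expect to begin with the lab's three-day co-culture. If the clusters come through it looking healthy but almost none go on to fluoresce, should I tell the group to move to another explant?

I shouldn't say so yet. A poor count after three days would describe that schedule, and tissue can look untransformable merely because it left the bacteria too soon. In *Impatiens walleriana* bud clusters, one or two days produces no GFP expression, whereas six or seven produces it in roughly 30%. For that tissue I would go straight to six days. It isn't established that the gain carries over to other species, so for chrysanthemum it is something to test. Healthy clusters with little expression would be the right occasion.

Here is how I would do it.

1. I will inoculate one small batch with a single suspension by our normal procedure, so that both groups start alike.
2. I will pipette off the liquid, divide the clusters into two groups and write down the starting number in each.
3. Both groups will go on identical barely damp filter paper without agar. I can borrow the impatiens arrangement of 40 µL of inoculation medium on the paper in a 100 mm dish, kept dark at 24°C. Putting one group on agar would confuse the support with the duration.
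4. I will keep an eye out for drying and overgrowth. The arrangement appears to hold the bacteria in check with impatiens clusters, but those clusters may supply part of the protection, so mine could still be overrun.
5. One group will move to our selection medium on day three and the other on day six.
6. Four weeks after inoculation, the same date for both, I will count the clusters with living fluorescent growth and divide by each group's starting number.

Dead clusters stay in that calculation as failures. If I scored only the survivors, six days could look excellent while destroying most of my material.

Should six days come out ahead, I will recommend it for the next batch. If it doesn't, I will drop the extension and discuss another explant with the group.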